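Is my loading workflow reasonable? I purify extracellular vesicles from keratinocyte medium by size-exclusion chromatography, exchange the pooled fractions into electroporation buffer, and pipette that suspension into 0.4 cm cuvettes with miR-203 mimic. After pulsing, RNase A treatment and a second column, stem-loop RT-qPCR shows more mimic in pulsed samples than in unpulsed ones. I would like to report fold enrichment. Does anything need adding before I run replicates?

Your workflow is reasonable, and you can keep adding mimic directly. An extra step is needed when vesicles are pulsed on antibody-coated beads, because the beads adsorb mimic that survives cleanup and conceals loading. Those beads get blocked with poly(A) first. Your vesicles come off a column and are free in suspension, so that surface is absent. Leave carrier out. With free vesicles it can lower measured loading, possibly because carrier aggregates co-purify and hamper extraction.

For the replicates, proceed as follows.

1. Divide each preparation into equal aliquots with the same mimic concentration. A reasonable starting point is 10 ng/µL.
2. Keep one aliquot unpulsed and give the others short pulses. Voltage is field times gap, so your cuvettes need 400 V for 1 kV/cm or 1,200 V for 3 kV/cm. Try any new setting on buffer alone to check for arcing.
3. Move samples promptly into 5 mM EDTA to limit aggregation, and leave them on ice for 45 minutes.
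4. Digest external RNA identically in every tube, for example with 200 µg/mL RNase A for 20 minutes at room temperature.
5. Run your second column, extract RNA, and measure the mimic alongside a reference such as U6. Keep storage the same throughout.
6. For each assay, subtract the pulsed Ct from the unpulsed Ct to obtain ΔCt. Report E_mimic^ΔCt_mimic divided by E_reference^ΔCt_reference, where E is the amplification factor per cycle.
7. Treat a pulsed aliquot with detergent plus nuclease. Pulsing can produce RNase-resistant aggregates even without beads, and truly encapsulated RNA should become digestible once membranes dissolve. A pulsed sample of mimic without vesicles is a useful companion.

The best amounts and field may vary with the vesicle source, so keep settings that already work for you. If enrichment repeats and the detergent control removes it, read it as loading in the usual way. Activity in recipient cells needs a separate assay.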